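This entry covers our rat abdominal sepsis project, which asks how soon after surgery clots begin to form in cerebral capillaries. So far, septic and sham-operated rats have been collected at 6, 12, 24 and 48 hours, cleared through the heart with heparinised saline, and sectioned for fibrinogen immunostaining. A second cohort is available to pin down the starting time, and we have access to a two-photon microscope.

Take the starting time from vessels that have never been flushed. Young coagula can drift, stick briefly and dissolve, so cleared brains mainly record when deposits become firmly lodged.

1. Leave out heparin, because it inhibits the clotting you want to time.
2. Schedule live imaging of septic and sham rats at the earliest times. Perfused shams cannot expose a loss caused by perfusion.
3. Label clots and plasma. The mouse recipe is 100 µL of green fluorescent fibrinogen (1.5 mg/mL) intravenously at 48 and 24 hours before imaging, plus 2% Evans blue at 4 mL/kg intraperitoneally. Pilot the amounts, since rats are much larger.
4. Thin the skull under anaesthesia, with pauses and irrigation to prevent heat injury.
5. Acquire stacks at four to six sites and film for 15–45 minutes, because still images miss brief events.
6. Tally moving coagula and stationary plugs separately. Both are bright against dim flowing fibrinogen. Log dark segments without flow too, as they may hold unlabelled clots.
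7. Perfuse and stain the same brains. Coagula present in life but missing afterwards reveal a stage that histology overlooks.
8. Add unperfused rats at each time for deep regions, since imaging reaches only superficial cortex. Decapitate under deep anaesthesia, promptly halve the brain, and immerse it in cold 4% paraformaldehyde for about 24 hours before cryoprotection. Pilot this, including fixative penetration.
9. In those sections, count discrete aggregates confirmed by fibrin-specific or platelet staining, because retained plasma also contains fibrinogen. Set thresholds on unperfused shams with the same fixation delay to allow for post-mortem clotting.
10. Compare each preparation with its own shams, using one value per rat. Report first coagula and first flush-resistant deposits separately, and sample earlier if the first time is positive.

The supporting evidence is limited and comes from mouse malaria, where washout is inferred. An early excess confined to unperfused rats would support it here.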